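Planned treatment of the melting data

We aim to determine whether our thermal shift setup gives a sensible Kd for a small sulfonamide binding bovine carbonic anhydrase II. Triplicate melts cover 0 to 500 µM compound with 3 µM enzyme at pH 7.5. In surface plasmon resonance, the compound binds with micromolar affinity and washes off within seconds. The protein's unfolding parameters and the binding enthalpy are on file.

We will fit the complete titration. Anchoring at one equivalent is reserved for reversible picomolar binders whose melting temperature stalls there, possibly from slow release. This compound leaves within seconds, so binding can equilibrate during heating and the high doses are informative.

The model will be Lt = (Ku − 1)[Kd + Pt/(2Ku)], with Lt and Pt denoting total ligand and protein, and Ku the unfolding constant at each melting temperature. Keeping the thermodynamic parameters fixed, we will convert Kd to the temperature of the resonance measurement and compare the two.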